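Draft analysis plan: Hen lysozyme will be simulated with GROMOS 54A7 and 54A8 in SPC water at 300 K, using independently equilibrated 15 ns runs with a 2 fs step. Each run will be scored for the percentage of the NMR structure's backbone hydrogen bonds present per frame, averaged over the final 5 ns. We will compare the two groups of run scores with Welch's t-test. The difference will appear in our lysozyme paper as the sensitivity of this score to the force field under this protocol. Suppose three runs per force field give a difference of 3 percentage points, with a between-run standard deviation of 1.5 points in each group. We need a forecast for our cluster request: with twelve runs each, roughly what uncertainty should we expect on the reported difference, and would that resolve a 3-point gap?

Taking the pilot at face value, the standard error of the difference with twelve runs each is 1.5 times the square root of 2/12, or 0.61 points. With about 22 degrees of freedom, that gives a 95% interval of roughly plus or minus 1.3 points.

That would be too optimistic if you were counting correlated frames as replicates, but each independently equilibrated run contributes one score, so fluctuations within runs are already included in the spread. Fifteen nanoseconds may also be too short for lysozyme to forget its starting structure, and the runs could agree closely while all still drifting. That would undermine a claim about equilibrium hydrogen bonding. You are reporting the sensitivity of this score under this protocol, however, and that is exactly what the repeats sample. For the same reason, imperfections in the NMR reference do not invalidate the comparison, since both force fields face the same list of bonds.

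What the forecast does depend on is a standard deviation estimated from only three runs per group, so it is worth seeing how much room you have. At 1.5 points, your power to detect a true 3-point gap at the two-sided 5% level exceeds 99%. If the true spread were 2.5, the interval would widen to about plus or minus 2.1 and power would still be about 80%. Twelve runs therefore absorb a substantial underestimate. The pilot gap is itself loose, at about 3 plus or minus 3.4 points, so the final difference may be smaller or larger, but that does not alter your ability to resolve a gap of the size you asked about.

Request the twelve runs per force field, 360 ns in total plus equilibration, and forecast a standard error of about 0.6 points and a 95% interval of about plus or minus 1.3. That width is approximate, but I am confident the design is adequate to resolve a true 3-point gap.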